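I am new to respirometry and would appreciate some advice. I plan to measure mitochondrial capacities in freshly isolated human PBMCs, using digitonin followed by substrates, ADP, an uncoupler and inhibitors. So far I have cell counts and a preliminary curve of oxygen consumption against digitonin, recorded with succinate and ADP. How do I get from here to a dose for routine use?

Let complete runs make the decision. Your curve is likely to have two phases, and in PBMCs its highest point marks a dose that inhibits the later uncoupled measurement.

1. Prepare healthy control cells at 5 million/mL or more, within 24 hours of the draw and on your intended study schedule.
2. Set up individual chambers below the peak, for instance at 2, 3, 4, 5 and 6 µg digitonin/million cells, with pyruvate and malate.
3. Wait around 15 minutes, then supply ADP, glutamate and succinate. Call this rate P.
4. Titrate FCCP to its maximum, avoiding overshoot and using no more than 50 nM oligomycin, if any. Call this rate E.
5. Deduct the rate left after rotenone and antimycin A from each.
6. Adopt the dose that brings E/P nearest 1 while preserving high rates. Too little leaves P short because ADP cannot get in. Too much reduces E, followed by both.

The evidence base is narrow, so recheck each lot yourself. During routine work, flag E/P or P/E below 0.8 and report any exclusions.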